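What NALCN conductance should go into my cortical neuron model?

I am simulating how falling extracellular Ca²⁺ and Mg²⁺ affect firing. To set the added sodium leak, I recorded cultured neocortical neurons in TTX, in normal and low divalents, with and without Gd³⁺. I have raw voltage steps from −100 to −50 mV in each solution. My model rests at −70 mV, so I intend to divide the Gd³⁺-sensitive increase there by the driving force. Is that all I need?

Derive the conductance from your −100 mV step, and run the model over a range around it. Lowering divalents can bring in a second Gd³⁺-blocked current, which is outward and voltage-dependent. Your −70 mV value may therefore be the remainder of two opposing currents, perhaps only a third of the NALCN component. The model would then give NALCN too little influence on firing.

1. Use sweeps without leak subtraction, with 1 µM TTX throughout and 10 µM Gd³⁺ for the block. TTX matters because low divalents move sodium window current toward rest.
2. Average the last 5 ms of each step. Steps of 50 ms from −70 mV, spaced by 10 mV, are suitable.
3. For every cell, compute D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
4. Look for reversal well negative of 0 mV, or a transient outward component at −60 to −50 mV. Either indicates contamination. If D(V) is straight and heads for zero near 0 mV, your original calculation is fine.
5. Confirm that D(V)/(V − E), with E = 0 mV, flattens at the most negative voltages, where contamination appears least. If it does not, the parameter is unresolved and you should record lower steps.
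6. Set Δg = D(−100)/(−100 − E), which gives nS from pA and mV. The added current is Δg × (V − E). Do not fit a slope across the contaminated points.
7. Report the predicted resting current alongside the net current you measured.

Let your range extend both ways. This calculation treats NALCN as ohmic, yet in expression systems it can lose conductance when hyperpolarized, so include values up to about three times Δg. Whether native channels do this is unsettled. Inward current that decays during your steps is a warning, although flat traces do not prove constant conductance. Include smaller values too, because without knockout or knockdown you cannot assign everything Gd³⁺ blocks to NALCN.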